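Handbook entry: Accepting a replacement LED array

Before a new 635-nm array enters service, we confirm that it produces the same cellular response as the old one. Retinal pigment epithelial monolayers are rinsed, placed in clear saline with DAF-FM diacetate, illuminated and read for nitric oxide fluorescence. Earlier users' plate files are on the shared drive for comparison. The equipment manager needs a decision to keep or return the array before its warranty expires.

1. Check the saline recipe behind every file. Cellular fuel can decide the result: expect a rise of roughly 15% with pyruvate, no change without substrate and a drop of about a fifth with succinate. Mismatched recipes can condemn a good array.
2. Prepare one batch of Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, because rinsing removes the medium's fuel. Glucose is an untested substitute.
3. Run both arrays at 0.8 mW/cm² for 60 minutes at 37°C, since equal doses at unequal irradiances can give different signals.
4. Include wells without substrate and with any previously used fuel. The fuel pattern is known from only one line, wavelength and probe, so confirm it here.
5. Give each buffer foil-covered shams on the same plate, and calculate 100 × (exposed − sham)/sham at matching times. Record raw fluorescence too, because dim baselines inflate percentages.
6. Base acceptance on the pyruvate wells. If the old array raises their signal and the new one repeatedly does not, investigate the hardware.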